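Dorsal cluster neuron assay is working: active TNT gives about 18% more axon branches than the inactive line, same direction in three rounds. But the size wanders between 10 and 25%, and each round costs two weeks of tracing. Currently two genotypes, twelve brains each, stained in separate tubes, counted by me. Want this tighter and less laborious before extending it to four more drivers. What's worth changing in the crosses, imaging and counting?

The biggest gain will come from replacing full tracing with a simpler, blind count. Your effect looks consistent: if brains vary by 15 to 20%, twelve per group gives a standard error of six to eight percentage points, enough to explain that wandering.

1. For the crosses, use virgins from one driver and reporter stock, with both TNT lines in the same background. Cross to that background strain too, for a reporter-only baseline. Inactive TNT may retain some activity and shift branching slightly, so your 18% could be an underestimate. Keep three uncrowded vials per genotype at 25°C, and take one sex at a fixed age.
2. Stain all genotypes in one tube to remove tube effects. Mark them with different nicks away from the arbor, rotate the marks, and crop them out before scoring.
3. Image only the region you count, with fixed orientation and settings and roughly 1 micron steps.
4. Count crossings at two or three landmark-defined lines, or automate Sholl analysis in Fiji's SNT. Try this on your already traced stacks first, and keep it if it recovers the effect. Otherwise, mark branch points without tracing.
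5. Code the filenames, average the hemispheres, and analyse with round as a block. Report all three pairwise differences with confidence intervals.

Spend the time saved on about 20 brains per genotype per round, since halving the error takes four times as many. Give each new driver its own inactive and reporter-only controls, and pilot a few brains to check that the shortcut suits its anatomy.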